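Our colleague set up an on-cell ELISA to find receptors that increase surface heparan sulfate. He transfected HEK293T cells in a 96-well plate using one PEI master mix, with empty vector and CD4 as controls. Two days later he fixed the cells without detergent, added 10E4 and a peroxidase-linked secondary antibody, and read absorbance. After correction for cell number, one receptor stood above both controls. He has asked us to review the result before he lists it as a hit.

The plate cannot yet show that this receptor raises heparan sulfate, because every well received PEI. The polymer binds heparan sulfate proteoglycans and encourages cells to internalize them. A master mix makes the exposure equal, but the resulting loss can depend on the protein being expressed. If the receptor slows that loss and CD4 does not, he would get exactly this pattern. A plate reader is as vulnerable to this as a cytometer.

The next plate needs a second reagent and untreated wells above all else.

1. Transfect receptor, empty vector and CD4 with Lipofectamine, and treat that block as the primary test. Repeat the block with PEI, and leave a third block untreated.
2. Fix and stain all wells together, without trypsin or permeabilization. Subtract isotype background and correct for cell number.
3. Compare both empty-vector groups with the untreated block. This measures the PEI loss at his dose and timing, and tests whether Lipofectamine leaves the signal alone. If it does not, move to electroporation or a stable inducible line.
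4. In sister wells, confirm that both reagents give similar surface receptor levels, using an antibody that does not bind heparan sulfate.
5. Calculate R = receptor / empty vector for each reagent from the corrected absorbances. Estimate log(R with PEI) − log(R with lipid), taking the confidence interval from independent transfections.

If the receptor exceeds its controls and the untreated block with both reagents, he has support for higher resting heparan sulfate. If it acts only with PEI and moves the signal toward untreated values, he should label the hit PEI-dependent and consistent with protection.

Such protection has only narrow, largely qualitative support, so he should not presume the outcome. Any claim about endocytosis would also need a direct uptake assay, since shedding or a masked epitope can lower the signal too.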